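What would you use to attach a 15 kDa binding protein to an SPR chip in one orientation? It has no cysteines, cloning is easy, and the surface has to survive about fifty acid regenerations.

I'd add a single cysteine and couple it to a maleimide surface. That gives one attachment point and a thioether bond that withstands acid. Avoid disulfide coupling if you might ever need reductant, and skip His-tag capture, which acid strips.

1. Put the cysteine on a short flexible linker at whichever terminus is farther from the binding site, and confirm that the mutant still binds.
2. Reduce with 10 mM DTT for 30 minutes at room temperature. An exposed cysteine can form a disulfide dimer that won't couple, so confirm monomer on a nonreducing gel, also if you substitute TCEP. Desalt thoroughly just before coupling, since leftover reductant competes for the surface.
3. Activate a carboxymethyl dextran chip such as CM5 with EDC/NHS, inject a maleimide hydrazide linker such as EMCH, and block the remaining esters with ethanolamine at pH 7.
4. Inject protein at 10 to 50 µg/mL in 10 mM acetate, about one pH unit below its pI, usually pH 4.5 to 5.5. For kinetics, aim for an analyte Rmax of about 30 to 100 RU.
5. Cap with 50 mM cysteine, and prepare a reference channel identically without protein.

The protein itself is more likely to fail than the linkage. Start with 30 second pulses of 10 mM glycine at pH 2.5, going lower only if needed, and run ten test cycles with the same analyte concentration. A steady baseline with a falling response means the protein is losing activity, whereas a climbing baseline means regeneration is incomplete. Repeat that standard injection throughout the real run.

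The best alternative is an AviTag, biotinylated with BirA and captured on streptavidin. It is better if your protein is too acidic to preconcentrate or you want easy control of loading, and it usually tolerates brief glycine pulses, though fifty may cause some drift. If your protein cannot take the acid, try 2 M MgCl2, use single-cycle kinetics to cut the number of regenerations, or load fresh biotinylated protein each cycle with a reversible system such as Biotin CAPture.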